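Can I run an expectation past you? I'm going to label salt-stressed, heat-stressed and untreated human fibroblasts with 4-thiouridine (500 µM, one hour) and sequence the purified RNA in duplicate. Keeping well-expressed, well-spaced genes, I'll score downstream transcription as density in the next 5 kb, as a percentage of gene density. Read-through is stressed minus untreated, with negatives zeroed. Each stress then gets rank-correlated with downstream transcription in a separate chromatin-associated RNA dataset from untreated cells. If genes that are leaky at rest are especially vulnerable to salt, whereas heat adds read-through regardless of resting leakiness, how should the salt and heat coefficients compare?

The first question is whether the arithmetic could create a correlation by itself. Read-through contains the untreated downstream score with a minus sign, so correlating it with that same measurement would introduce a negative bias through shared noise. Here, however, resting leakiness comes from a separate chromatin-associated RNA dataset, whose sampling errors are independent. The two datasets do share the real baseline, but subtraction removes it. If heat gives baseline plus an unrelated increment, only that increment and noise remain. If salt's increment grows with baseline, the remainder still tracks leakiness, which is the effect being sought.

Zeroing negatives deserves a look because leaky genes may have noisier differences, and clipping turns symmetric noise into a positive average. That could matter if most genes barely responded. With well-expressed genes and appreciable induction, it should be small, particularly for a rank correlation, since clipping leaves the order of positive values intact. Its main effect is to create ties that weaken a true association somewhat.

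Finally, both scores divide by gene density, so weak expression or neighbouring transcripts could distort them together. Restricting the analysis to well-expressed, well-spaced genes removes most of that opportunity. Uniform repression during stress also largely cancels in a within-gene ratio. Residual effects could move the heat coefficient slightly, but are unlikely to mimic a substantial dependence on resting leakiness.

Under the stated supposition, salt should give a clearly positive rank correlation and heat a coefficient near zero, so the salt coefficient should be the larger. Its size will be limited by measurement noise and by how well chromatin-associated RNA reflects resting leakiness in these fibroblasts. Heat could induce just as much read-through overall and still show no correlation, because the coefficient measures which genes respond most.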